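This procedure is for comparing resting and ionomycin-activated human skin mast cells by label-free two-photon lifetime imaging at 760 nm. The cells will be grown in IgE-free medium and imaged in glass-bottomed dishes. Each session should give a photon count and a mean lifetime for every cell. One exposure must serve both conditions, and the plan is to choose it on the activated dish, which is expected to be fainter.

1. Confirm the preparation, because brightness order depends on it. In living human dermis, presumed mast cells with long lifetimes are the dim ones and may be undercounted. These dishes hold unsensitized cultures, where resting, long-lifetime cells are about 1.4 times brighter than activated ones.
2. Work at 3–5 mW, since the much higher power used in skin is meant for imaging at depth.
3. Choose the exposure on the activated dish as planned, because it holds the fainter cells. Once they stand well above background, use that exposure for both conditions.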